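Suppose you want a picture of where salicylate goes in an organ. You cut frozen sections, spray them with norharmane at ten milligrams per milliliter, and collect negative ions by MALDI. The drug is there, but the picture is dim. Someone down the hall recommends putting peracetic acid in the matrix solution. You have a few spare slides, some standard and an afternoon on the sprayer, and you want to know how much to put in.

Your instinct is to take big multiplicative steps, but those can jump clean over the answer. One millimolar barely helps, about five roughly doubles the signal, and ten leaves you worse off than plain matrix. So try zero, two, three and a half, five and seven over replicate standard spots on tissue. Then put those sections under a polarizing microscope, because strong signal goes with small, even crystals, and overshooting coarsens them. Keep the concentration with a reproducible gain and the finest coat. The evidence is thin, so let your own slides locate the peak.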